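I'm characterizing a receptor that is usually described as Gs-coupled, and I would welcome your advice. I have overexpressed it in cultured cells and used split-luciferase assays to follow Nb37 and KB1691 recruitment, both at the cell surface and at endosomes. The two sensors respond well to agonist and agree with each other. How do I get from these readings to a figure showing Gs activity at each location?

These readings arise when G protein activation draws a sensor to a membrane, and Gq/11 can drive that for both sensors. They could therefore agree while both overstate Gs.

Plan a repeat at each location with Gq/11 silenced by 1 µM YM-254890, applied 30 minutes beforehand and maintained during recording, beside a matched DMSO arm. For each arm, calculate baseline-normalized agonist signal minus baseline-normalized vehicle signal. Plot what remains under inhibition as Gs. Drop the inhibitor only where the two arms' traces match.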